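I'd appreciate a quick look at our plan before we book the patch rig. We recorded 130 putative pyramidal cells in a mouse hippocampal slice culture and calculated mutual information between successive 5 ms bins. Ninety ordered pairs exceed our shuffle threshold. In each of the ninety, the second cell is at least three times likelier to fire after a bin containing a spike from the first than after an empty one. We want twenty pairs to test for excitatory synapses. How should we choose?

Most people would start with the highest mutual information scores, and here that is a sound choice.

Such a ranking misleads when its upper end contains pairs in which one cell's spike predicts the other's silence. Those pairs carry information but are usually unconnected, and they have to be removed by the sign of their lagged correlation. In all ninety of yours, however, a source spike is followed by a higher chance of target firing. They are already positively correlated at the lag you scored, so filtering by sign would remove none.

Go ahead and sort the ninety by score. Apply your normal checks on unit isolation and recording stability, then take the best twenty whose cells you can identify and reach. Keep a few reserves for failed seals. At the rig, evoke spikes in the proposed source and look for a consistent, short-latency excitatory response in the target.

Until then, describe the pairs as candidates, because shared input can also make one cell fire just after another.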